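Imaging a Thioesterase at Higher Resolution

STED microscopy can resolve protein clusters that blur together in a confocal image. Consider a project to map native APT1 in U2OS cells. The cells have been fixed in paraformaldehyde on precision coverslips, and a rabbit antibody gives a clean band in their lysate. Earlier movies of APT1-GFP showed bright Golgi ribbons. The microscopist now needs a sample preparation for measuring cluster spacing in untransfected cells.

Better optics cannot recover endogenous APT1 that ordinary Triton staining misses, probably through epitope masking. Replace permeabilization with denaturing antigen retrieval. Soak fixed, quenched coverslips for 30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, then heat them, submerged, at 95°C for 5 minutes. Cool, wash thoroughly, block and stain. Expect mainly mitochondria, since the Golgi pattern appears to come from the fluorescent tag. Results differ between laboratories, so confirm that knockout removes the signal and that organelle shape survives before measuring clusters.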